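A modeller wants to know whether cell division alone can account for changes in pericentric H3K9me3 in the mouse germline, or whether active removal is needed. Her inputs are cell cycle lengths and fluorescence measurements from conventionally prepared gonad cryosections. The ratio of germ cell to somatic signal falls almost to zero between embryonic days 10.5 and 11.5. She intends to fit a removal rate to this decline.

Write background-corrected intensity as I = k × d × M, where k is the imaging gain, d is detection efficiency and M is the mark's concentration. For germ cells (g) and somatic cells (s),

Ig/Is = (dg/ds) × (Mg/Ms).

Sharing a slide cancels k but leaves dg/ds. Routine fixation can push that factor towards zero at day 11.5, possibly through altered epitope availability, while somatic staining remains normal. Since day 10.5 staining is spared, the fit would mistake falling detection for removal.

Changing the preparation alters d without altering the embryo's M, which supplies the test. Post-fix PBS-washed cryosections for 30 minutes at 37 °C, reasonably in 4% paraformaldehyde, and compare them with adjacent sections given ten minutes at room temperature. Added fixation preserves the signal, so use it in preference to antigen retrieval. Any recovered signal was never biologically lost.

Recovery does not prove that dg equals ds. Therefore, remeasure both stages in drying-down nuclear spreads from fresh tissue, using identical imaging settings, and fit only a decline that both preparations support. Expect much of the H3K9me3 to remain.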